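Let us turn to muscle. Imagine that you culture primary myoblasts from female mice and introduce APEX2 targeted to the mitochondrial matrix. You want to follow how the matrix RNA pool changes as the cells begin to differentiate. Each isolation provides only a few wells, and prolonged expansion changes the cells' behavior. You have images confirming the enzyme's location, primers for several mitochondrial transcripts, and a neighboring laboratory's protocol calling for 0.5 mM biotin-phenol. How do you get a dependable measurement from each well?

The decision that matters most is to start with 5 mM biotin-aniline. Your neighbors' dose was developed for proteins and gives up RNA that you cannot spare. Simply using 5 mM of their biotin-phenol would buy yield at the price of substantially more off-target RNA. Biotin-aniline can be raised that far with no evident penalty in specificity.

Begin by bathing the cells in medium containing the probe for 30 minutes at 37°C. That alone should scarcely affect survival. Next, apply 1 mM hydrogen peroxide for 10 seconds. The complete reaction is toxic, so each well is an endpoint. Quench three times with a mixture of 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Isolate the RNA right away, digest the DNA, reserve some input and pull down on streptavidin.

Now, what we know comes from human HEK293T cells, so test 0.5 against 5 mM biotin-aniline in your myoblasts, and check viability with probe alone. Judge by RT-qPCR, because protein blots flatter biotin-phenol. With equal fractions of cDNA assayed, percent recovery is 100 × k × 2^(Ct_input − Ct_enriched). To get k, divide the mass of input RNA you reverse transcribed by the mass you put into the pulldown, then divide by the fraction of eluate you reverse transcribed. Work this out for a mitochondrial message and for nuclear Xist, which these female cells express. Their ratio is your specificity. Stay with 5 mM if mitochondrial recovery goes up and the ratio does not fall.

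If you ever rebuild the construct, the L242F variant offers roughly one and a half to two times the RNA, but image it again, since it leans slightly toward the cytoplasm. And if you move to a site open to the cytosol, sequence an identically labeled cytosolic enzyme control, choose your threshold by ROC analysis of known positives and negatives, and verify new candidates by single-molecule FISH.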